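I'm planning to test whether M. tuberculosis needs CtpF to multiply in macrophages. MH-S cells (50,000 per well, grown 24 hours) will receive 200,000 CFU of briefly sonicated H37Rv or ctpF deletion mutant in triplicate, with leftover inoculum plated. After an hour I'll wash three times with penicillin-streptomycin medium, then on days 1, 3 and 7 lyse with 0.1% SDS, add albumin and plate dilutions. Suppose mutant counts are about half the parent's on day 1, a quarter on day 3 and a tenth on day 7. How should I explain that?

Let's put the ratios on the board: a half, a quarter and a tenth. Unequal inoculum or uptake could give us the first, and the plated inoculum checks the dose. A constant handicap cannot explain the further fivefold gap, which amounts to about 2.3 doublings over six days. If the parent doubles roughly every day or two, that is a substantial but plausible defect.

Could the mutant simply tolerate SDS less well? We expose it for the same few minutes at every harvest, then add albumin and dilute. That should cost a roughly constant fraction, so it could contribute to the initial half but is unlikely to produce the widening gap.

Next we have streptomycin, typically 100 µg/ml against an inhibitory concentration of around 1 µg/ml. That sounds large, but washes last minutes, whereas entry into macrophages takes many hours to days. Brief washing should barely touch internalised bacteria. Leaving it in for a week would be different, so we should rinse it away and continue in antibiotic-free medium.

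Finally, we start at about four bacteria per seeded cell, with only some taken up. By day 7, crowding and cell death could cost us part of the monolayer, so we should inspect it. However, the heavier parental infection should lose more cells, narrowing the gap, and divergence is already present on day 3.

We would read this as CtpF supporting net multiplication or survival in MH-S cells. Rising mutant counts would mean slower net growth, while falling counts would mean impaired survival. Complementation would tie the defect to ctpF, and normal growth in broth would show that it is specific to the macrophage setting.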